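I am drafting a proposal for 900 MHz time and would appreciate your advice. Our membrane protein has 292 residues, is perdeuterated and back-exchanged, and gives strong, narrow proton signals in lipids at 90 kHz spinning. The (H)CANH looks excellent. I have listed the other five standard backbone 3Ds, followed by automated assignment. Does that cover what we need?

Add 4D (H)COCANH and (H)(CO)CACONH to the proposal now. With so many residues, shared amide positions and similar carbon shifts can leave three quarters unassigned from your list alone. The 4Ds link residues through CA and CO jointly. If short trials look too weak, test 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect adjacent nitrogens instead.

Keep all six standard spectra. One complete extra pair could about double your coverage, whereas more will probably add little. That estimate is not widely tested, so rerun the automation on subsets of your data, then verify and extend manually once gains flatten.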